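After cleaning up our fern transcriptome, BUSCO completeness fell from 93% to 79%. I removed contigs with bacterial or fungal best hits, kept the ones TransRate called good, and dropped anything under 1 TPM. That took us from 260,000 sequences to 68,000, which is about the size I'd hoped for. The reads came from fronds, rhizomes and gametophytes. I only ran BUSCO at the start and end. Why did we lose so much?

My best bet is the 1 TPM cutoff, with TransRate close behind. Look up the contigs behind the lost BUSCOs in your original full_table.tsv and see which step removed them, or run BUSCO after each filter.

1. The TPM cutoff removes real, weakly expressed genes, especially if pooling diluted those specific to one tissue. Quantify samples separately, sum isoforms by gene, and keep genes reaching 0.5 to 1 TPM in any sample.
2. TransRate penalises low coverage and redundancy, so correct contigs can fail when similar ones take their reads. Collapse redundancy before scoring, and rescue rejects with convincing plant protein hits.
3. The contaminant screen may have caught fern genes, since ferns are thinly represented in many databases. Add Ceratopteris and Azolla proteins and require a clearly stronger microbial match. Some loss could also be legitimate, as fungal contigs can inflate completeness, particularly with the eukaryote set.

I'd restart from the 260,000, remove clear contaminants, cluster with CD-HIT-EST at 98%, and keep anything with either expression or plant homology. If that leaves too much redundancy, try EvidentialGene on the decontaminated set.

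Aim to stay within two or three points of 93% and let the contig count follow. For differential expression, you can filter the count table later and leave the reference intact.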